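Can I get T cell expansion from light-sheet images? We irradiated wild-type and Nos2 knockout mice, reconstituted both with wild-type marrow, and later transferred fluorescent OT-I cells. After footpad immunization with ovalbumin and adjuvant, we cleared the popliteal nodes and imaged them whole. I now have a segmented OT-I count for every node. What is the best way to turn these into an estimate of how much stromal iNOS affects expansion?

Best answer: Most people would compare cells per node, but images count arrivals as well as their offspring. Irradiated Nos2 knockouts can fail to trap circulating lymphocytes even though intact knockouts trap normally, which can reverse the apparent effect. Evidence is limited, so test your mice. Image immunized and unimmunized animals of both chimera types and both unirradiated genotypes. Within each group, divide immunized by unimmunized geometric mean node volume, then confirm with total and bystander cell counts. Estimate expansion only if swelling is comparable. Otherwise, the stromal role remains unresolved.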